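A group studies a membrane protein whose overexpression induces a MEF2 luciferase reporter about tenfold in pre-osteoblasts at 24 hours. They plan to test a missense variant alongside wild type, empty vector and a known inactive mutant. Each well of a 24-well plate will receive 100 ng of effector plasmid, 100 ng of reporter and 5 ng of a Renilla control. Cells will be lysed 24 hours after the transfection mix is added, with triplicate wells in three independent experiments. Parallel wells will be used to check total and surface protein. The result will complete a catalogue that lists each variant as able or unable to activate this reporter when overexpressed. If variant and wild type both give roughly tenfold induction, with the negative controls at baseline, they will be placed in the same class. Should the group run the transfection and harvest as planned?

Overexpression can make unequal proteins look alike. With 100 ng of effector plasmid and 24 hours for luciferase to accumulate, wild type may drive the pathway to its ceiling, and a variant with a fraction of the normal activity could reach the same tenfold induction. Matching signals would therefore not establish equal potency, normal function at endogenous levels or clinical harmlessness.

Does that threaten the intended entry? The catalogue records only whether a variant can activate this reporter when overexpressed. A weakened variant that gives tenfold induction can do so, and it belongs in the same class as wild type under that definition. A plasmid titration or earlier harvest might uncover a quantitative difference, but the classification would stay the same. Reducing the dose could even push a weak activator below detection and make its entry harder to compare with the others.

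A false positive would matter more. Transfection itself could stimulate the reporter, but the empty vector accounts for that. Loading cells with a membrane protein could provoke a nonspecific response, but the inactive mutant imposes a broadly similar burden and must remain at baseline. An effector can also distort the ratio by changing Renilla expression, although creating tenfold induction that way would require a collapse obvious in the raw readings. Conversely, if the variant gives no signal, the total and surface measurements will help distinguish a protein that is absent or retained inside the cell from one that arrives and fails to signal.

Ordinary variation between wells is small beside the gap between baseline and tenfold, and three independent experiments in triplicate are ample to resolve it. The harvest time is also one at which the wild-type response is already established. There is good reason for confidence that the design will support the limited statement being made. The group should transfect and harvest as planned and, if the stated result appears, list both proteins as able to activate the reporter when overexpressed.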